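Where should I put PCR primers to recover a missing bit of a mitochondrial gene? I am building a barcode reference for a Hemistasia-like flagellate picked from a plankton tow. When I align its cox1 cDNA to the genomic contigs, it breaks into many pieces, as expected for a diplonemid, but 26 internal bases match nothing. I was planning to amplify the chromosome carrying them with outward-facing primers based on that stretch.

Hold the primer order, because that exact sequence may exist only in RNA. Clustered editing at diplonemid module ends can make alignments stop prematurely. Take roughly 35 genomic bases past each neighbouring hit, facing the gap, and extend both alignments without indels in transcript orientation. Permit only genomic A to cDNA G (A-to-I) and genomic C to cDNA T (C-to-U). If the flanks account for your 26 bases, you already have their source and need only longer module boundaries. Otherwise, search all contigs and DNA reads allowing those same changes.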